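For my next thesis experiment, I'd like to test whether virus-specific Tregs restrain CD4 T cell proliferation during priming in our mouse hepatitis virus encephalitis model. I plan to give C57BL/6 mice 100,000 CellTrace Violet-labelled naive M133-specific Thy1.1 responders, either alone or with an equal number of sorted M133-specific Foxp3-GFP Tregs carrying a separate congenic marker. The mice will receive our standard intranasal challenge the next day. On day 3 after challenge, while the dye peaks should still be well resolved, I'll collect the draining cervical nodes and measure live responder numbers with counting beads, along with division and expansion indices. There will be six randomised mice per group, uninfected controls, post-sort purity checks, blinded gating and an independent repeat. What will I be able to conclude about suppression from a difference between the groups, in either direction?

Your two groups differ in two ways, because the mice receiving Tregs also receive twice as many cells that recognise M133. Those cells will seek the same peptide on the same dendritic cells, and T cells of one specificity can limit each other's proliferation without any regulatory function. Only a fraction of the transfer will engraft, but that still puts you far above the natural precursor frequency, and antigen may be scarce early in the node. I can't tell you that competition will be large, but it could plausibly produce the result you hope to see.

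A group given conventional M133 cells in place of Tregs would cover that, but there is a more basic question about the measurement. Will the same share of responders still be in the node in each group? The most divided cells are the ones ready to leave, and resolved dye peaks on day 3 don't show that none have gone. If Tregs delay their exit, the treated nodes could contain more responders, with higher division and expansion indices, even while the overall response is being restrained. A decrease could likewise reflect faster departure. From this harvest alone, you could conclude only that the added cells change what is present in that node.

Follow the responders across places and days instead. Collect cervical nodes, spleen and brain on days 3, 4 and 5, and read absolute counts alongside dye profiles. Suspect retention if nodes with Tregs keep filling while control nodes empty and control spleens and brains gain cells. Infer reduced proliferation when dye dilution and combined counts are both lower, with no increase in responder death.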